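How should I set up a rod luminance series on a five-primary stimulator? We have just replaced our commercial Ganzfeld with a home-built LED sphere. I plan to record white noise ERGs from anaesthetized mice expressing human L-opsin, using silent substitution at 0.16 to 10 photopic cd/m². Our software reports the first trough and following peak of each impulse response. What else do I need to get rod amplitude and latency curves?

Above all, classify each waveform before the software measures it. At roughly 2.5 to 10 cd/m², expect the rhodopsin response to resemble a reversed cone response, positive near 15 ms, negative near 40 ms and only slightly smaller than the L-opsin response. Your software would return believable but false rod values from it.

1. At every luminance, record the rhodopsin and L-opsin conditions twice at the same mean chromaticity. Add a steady-background recording for noise.
2. Cross-correlate the responses with the excitation of the targeted pigment, and put the noise through the same calculation. Avoid using a single LED's waveform, which may run in counterphase and reverse your sign.
3. Check each rhodopsin trace against noise, then calculate signed r against your dimmest rod trace and against that level's L-opsin trace multiplied by −1. A normal rod response has a trough (N1) near 32 ms, a peak (P1) near 60 ms and another trough (N2) at 105 to 140 ms.
4. Build the rod curves solely from levels with that shape. Plot inverted levels separately as recorded, and never substitute zeros.
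5. For accepted levels, use the first 6 ms as baseline. Read N1 and N2 from baseline, P1 from N1, and latencies from zero lag.
6. Correlate the repeats point by point. Be cautious near 2.5 cd/m², where agreement can almost vanish.

Inversion need not mean that your sphere is miscalibrated, since a small silencing error is unlikely to produce so large a response. The mechanism is unproven, however, and errors in assumed spectra or pre-retinal filtering remain possible.

These figures assume dilated pupils, brief adaptation, about 50% contrast and noise limited to 20 Hz. They come from one laboratory and results elsewhere are mixed, so use step 3 to find any transition on your rig.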